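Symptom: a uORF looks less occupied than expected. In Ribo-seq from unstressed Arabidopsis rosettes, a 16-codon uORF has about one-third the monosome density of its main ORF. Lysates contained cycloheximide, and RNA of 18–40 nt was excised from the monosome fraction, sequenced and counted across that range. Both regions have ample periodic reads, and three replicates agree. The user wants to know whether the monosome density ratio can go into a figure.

**Assessment.** A low ratio deserves suspicion when libraries come from a 27–36 nt slice. That slice loses the 21–25 nt footprints of ribosomes with unoccupied A-sites, which can be enriched near starts and possibly at stops and in leaders. Short uORFs are then probably undercounted, although experience differs among labs and the pattern needs checking locally.

Here, fragments of 18–40 nt were collected and counted. Both footprint classes already contribute to the ratio, so the ordinary calculation is appropriate.

**Action.**

1. Confirm the coordinates of both ORFs on the transcript isoform expressed in rosettes.
2. Assign uniquely mapped reads to P-sites, using offsets calibrated for each read length as usual.
3. Sum the reads in each ORF and divide by its length in codons. Treat start and stop codons consistently in the two regions, and record whether they were included.
4. Divide uORF density by main ORF density within each replicate. Sequencing depth cancels because both values come from the same library.
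5. Plot the three ratios with their mean and spread. State in the legend that they describe monosome footprints of 18–40 nt.

**Resolution.** If the routine calculation matches the initial estimate, report the value of about one-third. There is no reason to prepare new libraries or to describe the number as an underestimate caused by missing short fragments. Multiplying it by a correction for those fragments would count their contribution twice. Anyone curious about whether short reads favor start codons in this material can split the existing alignments by length, but the figure does not depend on the answer.

A uORF can simply carry fewer ribosomes per codon than its main ORF, for example when many scanning complexes pass its start codon without initiating.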